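It is easy to blame the drug when disrupting actin makes secretory granules fuse together in endothelial cells. Yet the surge also requires the antibody used to label their cargo. That antibody traps cargo at the exit, probably stalling membrane retrieval, and the drug alone does little.

Probes for the membrane lipid PI3P also interfere with their subject. By occupying the lipid, they disperse a recycling compartment normally found near the cell's centre, even when weakly expressed. Both tools change the conditions under which the biology is seen.

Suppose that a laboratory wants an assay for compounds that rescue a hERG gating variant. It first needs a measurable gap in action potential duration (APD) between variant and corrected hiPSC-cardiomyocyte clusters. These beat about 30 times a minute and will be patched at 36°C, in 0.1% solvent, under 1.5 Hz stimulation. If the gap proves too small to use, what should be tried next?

Every recording here includes an intervention, whose influence cannot be learned by repeating it on more samples. Stimulation occupies the antibody's position, as an unexamined partner in the comparison, but its known tendency is to conceal. Evoked beats probably begin before late-diastolic voltage differences develop, so a useful disease model might be discarded. Faster pacing risks removing the long-APD clusters too.

As with the lipid probe, a gentler dose may not suffice. Record one to two minutes of spontaneous beating without holding current, and analyse APD, take-off potential and upstroke velocity in full. Look for longer APD with a depolarised take-off and slower rise. If the longer-APD line beats more slowly, compare overlapping cycle lengths before adopting that endpoint. Keep a paced comparison alongside it, at 1 Hz and below.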